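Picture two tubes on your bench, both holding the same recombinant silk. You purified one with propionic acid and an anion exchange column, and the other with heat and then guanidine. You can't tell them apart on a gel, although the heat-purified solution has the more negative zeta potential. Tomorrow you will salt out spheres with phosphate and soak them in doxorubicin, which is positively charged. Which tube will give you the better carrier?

The usual answer is to take the more negative solution, and the trouble is that its lead may not survive assembly. Your acid tube can give spheres with around double the negative potential and between one and a half and two times the drug. Why? Perhaps extra beta-sheet hinders packing and changes which residues face outward. The evidence is slim, so test your own protein.

Make both kinds of sphere, using one part silk to ten parts 2 M potassium phosphate at pH 8. Now take your zeta reading, on the spheres, in 10 mM sodium chloride. Leave a milligram overnight in a milliliter of drug at 25 micrograms per milliliter. Multiply the fall in concentration by the volume, divide by sphere mass, and you have your loading. Run a neutral dye too. If only doxorubicin gains, charge is probably contributing.

And if you want smaller, smoother particles? Precipitate the acid stock, redissolve it in guanidine thiocyanate, and dialyze. Just measure again afterward, because looking alike doesn't prove that spheres load alike.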